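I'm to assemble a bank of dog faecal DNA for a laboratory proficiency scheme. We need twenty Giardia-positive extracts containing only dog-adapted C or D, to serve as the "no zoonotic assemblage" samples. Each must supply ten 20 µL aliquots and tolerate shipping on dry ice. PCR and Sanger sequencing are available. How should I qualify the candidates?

My instinct is to take the two most productive assays and keep whatever they agree on. But that certifies purity using tests built on one principle, and a single flaw could carry both to the same verdict. I remember how a fluorescent reporter can be "validated" by an antibody that binds a leftover piece of native protein on the reporter itself. The signals coincide whether or not it is expressed in the right cells.

What could make my signals coincide? Probably both PCRs amplifying the dog assemblage in preference to a companion. I'd then distribute a mixed extract as a negative, and penalise any laboratory good enough to notice.

The productive pair, 18S and β-giardin, do both often miss assemblage B. Their clean agreement therefore can't qualify an extract. I'll screen with 18S, then run β-giardin and glutamate dehydrogenase on every candidate. Since the bias may vary with primers, I'll also challenge the panel with known mixtures containing minority A or B, adding assemblage-specific PCRs if it misses either. Reliable A or B anywhere disqualifies an extract. If the assay covering B fails, that extract is undetermined and stays out of the bank.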